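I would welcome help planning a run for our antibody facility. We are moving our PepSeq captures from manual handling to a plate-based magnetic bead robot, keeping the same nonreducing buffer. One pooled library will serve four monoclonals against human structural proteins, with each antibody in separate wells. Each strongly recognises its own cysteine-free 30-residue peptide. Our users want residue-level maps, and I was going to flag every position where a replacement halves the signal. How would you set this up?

Change the flagging rule first. Introducing a lone cysteine tends to depress enrichment even well outside the epitope, so your rule could mark contacts along the whole peptide. Expect that loss even though dimer formation might seem likely to improve capture. Other flanking replacements can produce large rises or falls with no consistent direction by amino acid. Automating the washes gives you no reason to expect either effect to vanish.

1. Map each epitope with overlapping peptides, then shorten it from either end. Restore the length at the opposite end with alanine, glycine, serine and threonine.
2. Include each wild type, all 19 replacements at every position, and abundant nonbinding peptides. Run triplicate wells and buffer-only controls.
3. Express counts as reads per million and bin peptides by their abundance in those controls. Subtract each peptide's control mean. Using the mean and standard deviation of each bin's 95% highest-density interval, calculate Z = (value − bin mean) / bin standard deviation.
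4. Examine the flanks for each antibody before interpreting its core. Plot scores by introduced amino acid against the wild-type range. Report the median of cysteine-variant Z / wild-type Z as the cysteine penalty, and the spread of the other variants as the variation due to context.
5. Flag a position only if most replacements abolish binding. For strong parents like yours, a working cutoff is mean Z below 5 for at least 12 of the 19. Cysteine by itself is never sufficient evidence.
6. Confirm that flagged positions sit within the trimmed epitope. Because Z measures enrichment, users making affinity claims need an independent measurement such as surface plasmon resonance.

The cysteine pattern is supported by few antibodies, so use step 4 to verify it for each of yours. Do not assume it carries over if you later add a reducing agent or scan parents that already contain cysteine.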